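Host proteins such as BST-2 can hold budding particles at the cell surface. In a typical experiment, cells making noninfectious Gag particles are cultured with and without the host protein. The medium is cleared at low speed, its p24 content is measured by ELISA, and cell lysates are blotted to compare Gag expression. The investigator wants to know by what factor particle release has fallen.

Treat the ratio of these readings as a probable lower bound. Tethering retains particles but need not retain free capsid protein, which the ELISA also detects. Most p24 in the restricted medium may therefore be non-pelletable, and a 5–8-fold difference can conceal roughly 20–40-fold in particles. Findings vary between laboratories, so test your own system.

1. Save some of each clarified medium, and spin equal volumes at 23,000 g for three hours.
2. Assay input, pellet and remaining liquid, and convert to amounts. The fractions must add up to the input, since losing a small pellet exaggerates restriction.
3. Calculate f = pellet antigen / input antigen for each condition.
4. Report pellet ratio = unfractionated ratio × f(permissive) / f(restricted), accounting for cellular Gag. Both ratios are permissive over restricted.
5. Confirm by immunoblot, serially diluting the permissive pellet until the capsid bands match. Inspect processing, because many ELISAs detect uncleaved Gag poorly.

Similar values of f justify using unfractionated medium. Even pellet antigen reflects particle number only when Gag content per particle is comparable.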